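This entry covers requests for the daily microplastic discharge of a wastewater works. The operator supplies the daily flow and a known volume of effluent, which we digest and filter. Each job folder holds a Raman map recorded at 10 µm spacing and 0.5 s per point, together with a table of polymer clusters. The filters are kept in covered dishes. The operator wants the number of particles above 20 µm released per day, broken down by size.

Return to the filters before calculating discharge, because any counting error is carried into the daily figure. Rapid maps leave faint spectra unassigned, especially along rims, and may lose around half the particles and two thirds of the area.

1. Clamp the filter flat and take darkfield photographs with more than about 50 pixels per smallest particle. These supply all counts and sizes, since their outlines do not depend on spectral quality. If particles touch, prepare a lighter deposit so that they do not merge.
2. Apply a slight blur, then threshold at the Gaussian-weighted local mean minus a constant. Begin with a 49-pixel window for large particles and a 9-pixel window for small ones. A global threshold can miss many.
3. Adjust the windows, constants and size boundary against several hand-marked images, minimising mean relative error in count, area and summed Feret diameters. Inspect misses and false positives separately, because they cancel in totals.
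4. Record about 20 s at each centre and search the library, because appearance does not establish identity. Aim well inside the material on curved or hollow pieces, and test extra spots on some to confirm that one is representative.
5. Sort confirmed plastics by optical size. If the N detected objects are too many, measure n chosen at random to avoid favouring conspicuous ones.
6. For each size class, calculate daily discharge as confirmed count × (N/n) × daily flow ÷ effluent volume represented by the imaged area. Use matching volume units.
7. Check the original map, since findings vary among laboratories. Overlay it on the photograph, rejoin split regions and take longer spectra of unassigned particles. Mapped area divided by confirmed optical area gives our recovery.

If only the map survives, label the discharge a probable underestimate and apply no stock multiplier. Poorly visible or mixed particles may still require careful mapping.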